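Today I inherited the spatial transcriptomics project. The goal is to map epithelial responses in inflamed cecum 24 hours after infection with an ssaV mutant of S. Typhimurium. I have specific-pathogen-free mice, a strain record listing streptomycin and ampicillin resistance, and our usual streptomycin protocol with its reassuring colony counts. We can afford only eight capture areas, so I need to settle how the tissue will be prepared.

What must be true of these sections? They have to contain inflammation, and colony counts cannot promise that. My first thought was that losing ssaV disables only SPI-2, leaving SPI-1 to cause early colitis. But that assumption ignores the microbiota. The community surviving streptomycin can allow dense growth of this mutant with hardly any inflammation on day one. I could spend the budget mapping nearly resting epithelium.

Ampicillin leaves different survivors and gives early colitis more dependably. Once I have confirmed the recorded resistance, I will give one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Oral infection with 5 × 10^7 CFU follows 24 hours later. Mock-infected littermates get the antibiotic too.

Support for this comes from a single institution, so I want a pilot here. I will look for low fecal lipocalin-2 just before infection, then values well over 200 ng/g and about 10^9 CFU/g at harvest. Stained sections must confirm colitis before I commit any capture areas. Our archived streptomycin tissue cannot serve as a directly comparable group.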